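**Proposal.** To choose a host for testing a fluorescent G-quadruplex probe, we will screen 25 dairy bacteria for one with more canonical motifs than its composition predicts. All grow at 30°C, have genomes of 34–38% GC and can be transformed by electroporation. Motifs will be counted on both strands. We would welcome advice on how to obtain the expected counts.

**Review.** Your choice will rest on a ratio whose numerator depends on local conditions. If the denominator ignores those conditions, their effect gets booked as the property you want. Something comparable happens in white matter MRI, where a regression on fibre disorder alone silently absorbs the effect of the sparser myelin that accompanies it.

Your hidden contributor would be G-rich neighbourhoods, where motifs arise by chance far more readily than the genome's average suggests. An expectation drawn from that average would be too small, and you could pick a host whose motifs are entirely ordinary for their surroundings.

Please specify the spatial scale of the null, since it can determine the winner. In low-GC bacteria, these neighbourhoods often stretch over a kilobase or more. Cut each genome into 1-kb windows, shuffle each with dinucleotides preserved, and reassemble them in order. Average the counts from about 1,000 such genomes for your expectation. Show a genome-wide shuffle for reference and 200-bp windows for sensitivity, but choose the host on the 1-kb result.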